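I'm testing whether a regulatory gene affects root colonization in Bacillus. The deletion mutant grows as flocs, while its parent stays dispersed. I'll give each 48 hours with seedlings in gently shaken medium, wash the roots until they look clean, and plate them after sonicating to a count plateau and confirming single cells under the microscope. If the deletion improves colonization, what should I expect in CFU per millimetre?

The usual worry is that a clump gives only one colony, but your sonication and microscopy take care of that.

I'd look earlier, at the point where you throw material away before measuring. Whenever a cleanup removes part of the target, totals fall, and they fall furthest in samples with the most removable material. Genome assembly has an example: FALCON-Phase, which separates the two parental copies, drops sequence ends that fail to align, so genes can look absent from a genome that has them.

Your wash selects for grip as that program selects for alignment. Floc-forming Bacillus can build a biofilm thicker than the root, and most of it can shear off. A better colonizer could therefore tie with its parent or even trail it, and you might call the gene irrelevant or get its effect backwards.

Don't wash until the roots look clean. Give both strains two slow dips in fresh medium, and photograph spare seedlings before and afterwards. Also move at least six intact colonized seedlings per strain into fresh medium, each beside a sterile seedling, with no other inoculum. Shake at about 90 rpm for 48 hours, then dip and count the new roots. If the assays disagree and the photographs show heavy shedding, report the direct counts as lower bounds and give more weight to spread.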